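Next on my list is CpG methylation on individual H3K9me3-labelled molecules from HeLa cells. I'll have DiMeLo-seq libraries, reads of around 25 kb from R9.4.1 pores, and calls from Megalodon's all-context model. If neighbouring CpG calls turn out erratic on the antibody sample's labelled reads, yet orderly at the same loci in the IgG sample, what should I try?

The erratic reads would be those where two modifications influence one measurement. Recognising each separately doesn't ensure that software can untangle them, and their combination probably looks like nothing it knows.

In my case, antibody-directed 6mA would be distorting the current at nearby CpGs. I could end up describing patchy methylation in heterochromatin when the patches were miscalls. I don't know which direction would dominate, so no fixed correction would help.

I'd give each mark its own analysis. Megalodon's joint model loses much of its CpG accuracy beside 6mA, but the hidden Markov models in Nanopolish and nanoHiMe tolerate it, even when it isn't modelled. I'd call CpGs with Nanopolish, retaining log-likelihood ratios of at least 1.5 in either direction. Then I'd score 6mA with nanoHiMe in roughly 50-bp windows and merge the results by read identifier and position.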